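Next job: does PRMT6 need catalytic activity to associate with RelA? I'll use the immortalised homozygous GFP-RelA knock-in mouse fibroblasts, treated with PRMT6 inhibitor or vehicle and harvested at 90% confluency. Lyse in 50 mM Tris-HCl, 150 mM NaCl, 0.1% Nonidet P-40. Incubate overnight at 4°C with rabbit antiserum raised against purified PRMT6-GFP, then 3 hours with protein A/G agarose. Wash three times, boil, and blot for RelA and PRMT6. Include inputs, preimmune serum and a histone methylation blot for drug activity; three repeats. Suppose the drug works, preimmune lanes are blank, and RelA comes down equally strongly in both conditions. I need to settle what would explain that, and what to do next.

The antiserum was raised against PRMT6-GFP, so it very probably contains antibodies to GFP, a good immunogen, as well as to PRMT6. In these homozygous knock-in cells, every RelA molecule carries GFP. The serum can therefore capture RelA directly, without any accidental cross-reaction. Even a modest anti-GFP fraction would give a strong band overnight, regardless of inhibitor. Preimmune serum lacks these antibodies, so its blank lanes exclude only nonspecific sticking to serum components and agarose.

The lysis buffer also dilutes the drug, and a reversible inhibitor could dissociate overnight, allowing complexes to re-form. The histone blot reports only inhibition in cells. This is secondary, since methylation should be slow in cold, diluted lysate.

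The likeliest explanation for equal recovery is direct precipitation of GFP-RelA through its tag. The result establishes neither association nor independence from catalysis. Repeat with an antibody raised against untagged PRMT6 or a PRMT6 peptide, or use cells with untagged RelA, keeping inhibitor in the buffers. Alternatively, deplete the serum on immobilised GFP and verify that it no longer captures GFP. Persistent RelA recovery from PRMT6-knockout cells with the original serum would confirm the artefact. Compare drug and vehicle only once recovery is shown to depend on PRMT6.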